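A nerve terminal can contain enough tetanus toxin to stop transmitter release while its accompanying green marker remains invisible. The toxin is an enzyme, so very little is needed. Anyone who counts only green terminals as silenced will put silent ones among the controls and underestimate the effect.

In general, a rule modelled on conspicuous positives misfiles the inconspicuous ones, and does so every time it is applied.

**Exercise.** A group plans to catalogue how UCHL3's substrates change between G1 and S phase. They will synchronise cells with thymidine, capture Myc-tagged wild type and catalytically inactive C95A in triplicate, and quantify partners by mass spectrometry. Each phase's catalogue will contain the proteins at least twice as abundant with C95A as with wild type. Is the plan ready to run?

**Solution.** Here too, one expected signal decides membership, so true members lacking it will be misfiled. Mutant enrichment corresponds to green fluorescence, and substrates that shun the mutant correspond to dark, silent terminals. Limited blot evidence puts Ku80 in that class: wild type captures it and removes its ubiquitin in vitro, but C95A fails to recover it, probably because free ubiquitin fills the active site. Both catalogues could be too short, and a phase-specific substrate could be missed altogether.

The neuron experiment needs separate control cultures because its missed cases are invisible. Here they can be seen in the wild-type sample, provided there is a background to judge them against. Before running, add tag-only cells for each phase. Use wild type versus tag for discovery, alongside mutant versus tag, and keep hits from either at twofold enrichment and a 5% false discovery rate. Enter reproducible wild-type-only binders as candidate substrates, and only then compare phases.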